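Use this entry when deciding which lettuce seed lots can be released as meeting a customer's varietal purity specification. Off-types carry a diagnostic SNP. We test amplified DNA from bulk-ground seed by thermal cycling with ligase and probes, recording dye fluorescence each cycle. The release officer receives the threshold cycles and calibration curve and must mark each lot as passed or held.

1. Require the shortest reliable fluorescence read. False joining apparently continues above probe melting temperatures, and ten needless seconds can roughly triple the limits, concealing off-types.
2. Confirm that one probe per strand melts lower, around 65–67°C, to discourage that joining.
3. Check each timing with standards and about 25 pure samples, since the effect's size is uncertain and good linearity cannot exclude it. Convert their mean Ct minus ten standard deviations into a frequency.
4. Pass lots only when both this quantification limit and their result fall below the permitted off-type allele frequency.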